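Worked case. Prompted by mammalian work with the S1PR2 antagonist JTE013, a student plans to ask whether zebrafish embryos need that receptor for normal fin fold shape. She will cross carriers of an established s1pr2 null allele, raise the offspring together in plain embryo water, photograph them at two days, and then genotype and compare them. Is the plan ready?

Differences between dishes might ordinarily confound shape measurements, but these siblings share their water.

The project does carry a pharmacological idea between species, and a drug's specificity can be lost on that journey. JTE013 at 50 µM fails to rescue zebrafish S1pr2 overexpression, perhaps because of divergence or uptake, so normal fins after treatment would prove little. An antagonist would first need testing against each overexpressed fish receptor.

That error requires a drug to be doing the blocking. Here the compound only inspired the question, and the receptor is removed by a mutation in the fish's own gene. The student can proceed, measuring the photographs before genotyping and comparing homozygous mutants with their wild-type siblings across several clutches.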